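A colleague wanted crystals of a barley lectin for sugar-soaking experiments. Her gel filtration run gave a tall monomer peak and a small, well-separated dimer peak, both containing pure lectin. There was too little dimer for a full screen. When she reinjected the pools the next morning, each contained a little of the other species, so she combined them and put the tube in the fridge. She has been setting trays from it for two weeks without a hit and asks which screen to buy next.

Before buying anything, she should screen each species freshly separated. Distinct peaks mean that exchange is slow, so the pools can reach the drops as different samples. Possibly only one crystallizes, and only while fresh. Combining and storing them left that untested.

Her dimer shortage may also be temporary, because a minor peak can become the major one after a few cold days. From the next preparation, she should hold a third to a half at 4 °C and several mg/mL, and separate and screen the rest immediately. Identical daily injections for at least three days will let her follow dimer area divided by the summed monomer and dimer areas. When that levels off, or sooner if aggregate grows or recovery drops, she should fractionate, discard the valley, concentrate and set trays at once. Both species need the same screens, mass concentration and temperature. Leftovers should be flash-frozen promptly.

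This advice rests on limited, qualitative evidence. Her lectin might prefer to crystallize from monomer, which screening both will check.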